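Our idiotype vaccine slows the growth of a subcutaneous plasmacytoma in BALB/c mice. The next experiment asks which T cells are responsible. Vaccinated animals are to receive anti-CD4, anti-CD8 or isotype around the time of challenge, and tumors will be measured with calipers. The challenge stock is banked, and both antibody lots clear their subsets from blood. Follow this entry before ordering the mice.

1. Stain the banked tumor for CD4 and CD8 with the depleting clones. Even plasma cell tumors may carry these markers, and an antibody that attacks the tumor can conceal lost protection. Include Fc block, viability dye, isotype and splenocytes to make a negative result credible.
2. Repeat on tumors from untreated mice, excluding host lymphocytes, because expression can change in vivo.
3. If either stain is positive, keep that antibody away from the tumor. Give naive mice negatively selected T cells from vaccinated or control donors, with and without the subset, then challenge. Protection that disappears with the subset shows necessity. Validate the transfer in this model. Earlier dosing is no substitute, because antibody lingers.
4. If both stains are negative, cross vaccine or control with depletion or isotype. Protection is control minus vaccinated mean log volume, and its fall under depletion is the subset's contribution. Depleted controls must grow readily measurable tumors for this to work.
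5. Record unchanged or improved protection as undetermined until direct action is excluded, since isotypes and blood counts cannot exclude it.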